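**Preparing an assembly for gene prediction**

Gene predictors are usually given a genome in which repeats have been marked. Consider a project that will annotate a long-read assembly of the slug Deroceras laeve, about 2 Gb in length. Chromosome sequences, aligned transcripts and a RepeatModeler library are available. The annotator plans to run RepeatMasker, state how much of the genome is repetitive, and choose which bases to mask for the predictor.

Complete the repeat inventory before choosing the mask. In D. laeve, the library-based workflow labels almost nothing as satellite and leaves most tandem sequence unmarked. An independent search with Tandem Repeats Finder (TRF) raises coverage by over a quarter of the assembly.

After RepeatMasker, run TRF and record its parameters. A convenient input is a copy whose interspersed repeats have been replaced with Ns. Merge overlapping calls, since an array may be reported more than once, and form their union with all RepeatMasker intervals. Report union length over assembly length as the repeat total, and identify the portion found only by TRF.

Whether masking that portion improves gene models is not established. When the gain is large, therefore, begin with a trial on one chromosome. Softmask the union in the original sequence by lowercasing those bases, then intersect the newly masked intervals with transcript-supported coding exons. If the added mask largely spares those exons, extend it to the remaining chromosomes and proceed to prediction.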